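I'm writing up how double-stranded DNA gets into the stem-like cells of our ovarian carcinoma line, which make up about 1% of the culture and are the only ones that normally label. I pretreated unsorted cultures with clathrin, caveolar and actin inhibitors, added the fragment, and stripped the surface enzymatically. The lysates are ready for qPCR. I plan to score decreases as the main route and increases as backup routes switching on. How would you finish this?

That scoring could report membrane injury as a backup route and dismiss the true route as having no effect. If a drug opens a fifth of your cells to DNA, each taking a normal load, you will see about twentyfold more signal even with endocytosis abolished. Opening just 1% would make that same block invisible. Stripping is no guarantee against either, and lysates cannot reveal the difference, so return to live cultures.

First, measure the fraction that truly internalizes fluorescent DNA, using protease followed by confocal microscopy. Call it f.

Second, run concentration series with several inhibitors for each route, nystatin and cytochalasin D among them. Even drugs sharing a target can behave oppositely, and their behavior changes between lines. Distrust any concentration that makes more cells label or makes them shine across unrelated channels.

Third, and above all, put a number on leakage. Add a membrane-impermeant dye with the fragment. Let d be the fraction newly admitting dye, and k the probe intensity of those cells divided by that of competent ones. Your fold change should approximate r + kd/f, with r the proportion of genuine uptake left. Choose concentrations at which kd/f is minor beside the loss you want to detect, such as 0.05 against 0.5.

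Fourth, prepare new samples under those conditions, applying DNase and then proteinase K, and normalize fragment copies to a genomic locus. If no concentration is clean, use another compound or sort dye-excluding cells first.

Finally, check copies against labeled-cell counts, since surface binding and entry need not move together. Claim a route when independent compounds lower internal DNA across repeats. A steep rise leaves that route untested.

The leakage interpretation has only modest, mostly microscopic support, and these controls follow from logic alone. Look for yourself at whether dye and excess probe occupy the same cells.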